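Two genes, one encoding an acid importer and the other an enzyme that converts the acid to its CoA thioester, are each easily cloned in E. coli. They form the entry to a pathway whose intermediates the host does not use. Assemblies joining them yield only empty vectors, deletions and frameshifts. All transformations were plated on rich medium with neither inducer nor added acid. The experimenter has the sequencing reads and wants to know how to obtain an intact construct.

The telling detail is that each gene is tolerated alone, while together they complete a route into a thioester with no exit. Sequenced colonies represent only cells that survived, so a sound assembly reaction can appear to make nothing but mistakes.

Consider a cell that receives the correct plasmid. Promoter leak provides both proteins, and yeast extract can provide traces of acid. Let f be the resulting rate of thioester formation, r the rate at which CoA is released from it, and s the net supply of CoA left after the demands of growth. Free CoA, C, then changes roughly as

dC/dt = s + r − f.

With no consumer, r is near zero. If f exceeds s, a starting pool C₀ lasts about C₀/(f − s). Because C₀ is small, a modest excess could stop a colony from forming. Repeating the assembly changes none of these terms.

The drain stops once r reaches f − s. Since f is only a trace flux, even a slow consumer may suffice, and adding a gene can make cloning easier. The procedure follows from this.

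1. Identify every construct, intermediates included, in which uptake and activation lack a CoA-releasing route, treating rich medium as a substrate source.
2. Raise r with an enzyme that frees CoA or forms a labile thioester, ideally the next pathway enzyme if the host provides its cosubstrates.
3. Encode it on the same plasmid no later than the step joining importer and activator.
4. Redesign consumer-free constructs that keep failing. Lowering f through defined medium or tighter repression is logical but untested.
5. Since inactivating mutations also lower f, assay recovered clones for thioester formation. Test uptake by comparing growth with an importer-free control over a range of acid concentrations, both induced and uninduced.

This model rests on qualitative benzoate evidence, and its terms have not been measured. Better recovery of the pair on defined medium than on rich medium would support it in your system.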